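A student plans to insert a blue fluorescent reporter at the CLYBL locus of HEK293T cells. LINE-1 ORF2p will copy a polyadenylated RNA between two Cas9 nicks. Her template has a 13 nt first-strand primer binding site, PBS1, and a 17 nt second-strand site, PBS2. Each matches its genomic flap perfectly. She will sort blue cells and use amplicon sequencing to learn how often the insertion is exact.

Junction reads record where copying actually began, which may differ from where the primer was designed to anneal.

**1. Which junction should be less accurate, and why?**

PBS1 should be worse, at around 50% clean against more than 95% for PBS2. ORF2p is drawn to poly(A) and can extend an imperfectly paired flap, apparently even one that is not T-rich. Starting on the tail adds the intervening RNA sequence, yet the cell still turns blue.

**2. How should she measure this?**

She should amplify the junctions separately in independent experiments and compute indel-free reads over all quality-passing reads for each. Gel cuts and analysis windows must admit products tens of bases longer or up to 80 bp shorter. She should match frequent insertions against the complete RNA, watching for A/T runs or duplicated PBS1, and tally deletions separately.

**3. What should she change first?**

She should make both sites about 30 nt, which can give roughly 80% clean PBS1 reads at comparable efficiency. At 50 nt, efficiency can suffer. The evidence is limited, so she should verify insertion rate, both junctions and, with long reads, the payload.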